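A molecule can be plentiful and still escape detection if the part that a probe recognizes is covered. On protein blots, some assemblies survive the detergent meant to separate them. Chemical modifications on their subunits then stay hidden from antibodies, and appear only when longer treatment pulls the assembly apart.

Bacteriologists meet a related problem. Changing one amino acid can stop a surface protein from staining, although it still reaches the surface and works, probably because it folds differently. In both cases, a change in the target's condition passes for its absence.

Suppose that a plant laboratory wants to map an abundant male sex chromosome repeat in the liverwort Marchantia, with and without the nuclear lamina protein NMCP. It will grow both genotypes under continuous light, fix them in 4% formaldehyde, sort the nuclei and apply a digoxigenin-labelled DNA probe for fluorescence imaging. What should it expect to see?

Fixed chromatin, like the stubborn protein assembly, must open before a probe can bind. And as with the bacteria, success in the normal strain does not vouch for the mutant. Analogy cannot say which genotype will suffer, but for this repeat the answer is known: expect a blank knockout, even if wild type shows a spot. The locus could be mistaken for lost. Crosslinks may block access, although nobody has established the mechanism.

Whereas the blot is rescued by harsher treatment, this experiment needs gentler fixation. Start both genotypes at 0.1% formaldehyde, where the mutant locus appears loose and internal while the wild-type locus stays compact at the nuclear edge. The evidence is qualitative, so test 0.1%, 0.3% and 1% in both, and adopt a single concentration that keeps nuclei intact and detection similarly high.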